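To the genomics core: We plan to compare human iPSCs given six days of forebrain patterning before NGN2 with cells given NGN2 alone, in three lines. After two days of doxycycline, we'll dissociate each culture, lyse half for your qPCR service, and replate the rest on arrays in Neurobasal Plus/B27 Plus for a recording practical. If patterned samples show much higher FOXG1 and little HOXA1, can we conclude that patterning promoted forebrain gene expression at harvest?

Reply: We looked at where your workflow moves still-malleable cells into a new medium, since cues there can rewrite regional markers and obscure an earlier treatment. Plus does this to just-induced NGN2 neurons, making them more posterior, perhaps owing to retinoids. Cultures that must remain forebrain therefore spend a week in retinoid-free medium first.

That effect requires the measured cells to have been in Plus, and yours will be lysed before replating. Nothing that happens to the other half can reach their RNA.

So yes, that result would support your conclusion about expression at harvest. Send the lysates as planned, and we'll run the standard assay, normalising to reference genes and comparing patterned with unpatterned cells within each line.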